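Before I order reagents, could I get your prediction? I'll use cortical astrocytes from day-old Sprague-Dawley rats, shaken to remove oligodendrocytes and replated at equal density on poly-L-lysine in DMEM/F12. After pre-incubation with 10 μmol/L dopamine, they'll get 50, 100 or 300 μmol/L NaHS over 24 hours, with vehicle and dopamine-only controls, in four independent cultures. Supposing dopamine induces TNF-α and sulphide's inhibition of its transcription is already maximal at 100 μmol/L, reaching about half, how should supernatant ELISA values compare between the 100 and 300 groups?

Supernatant TNF-α reflects secretion accumulated over the incubation. If transcription is inhibited equally at 100 and 300 μmol/L, a difference in protein requires some additional effect of the higher dose.

The most obvious candidate is toxicity, because sulphide inhibits cytochrome c oxidase and fewer viable cells would release less cytokine. However, NaHS gives a brief exposure in ordinary culture plates: hydrogen sulphide escapes and oxidises, with much of it gone within minutes to an hour or so. Astrocytes also tolerate temporary respiratory inhibition well by using glycolysis in glucose-rich DMEM/F12. Lowering output from 50% to 40% of the dopamine-only value would require losing roughly a fifth of the cells early in the incubation, which is unlikely at 300 μmol/L. A parallel cell count or LDH measurement would confirm this.

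The same rapid loss could let the higher dose suppress transcription for longer. With roughly exponential decay, though, tripling the dose adds only about 1.6 half-lives of exposure, a small part of 24 hours. It also leaves essentially no sulphide to disturb the ELISA at harvest.

The 100 and 300 μmol/L groups should therefore give similar ELISA values, both below dopamine alone and probably above vehicle. If the transcriptional inhibition holds through the main period of production, both should be roughly half the dopamine-only value, or somewhat higher if TNF-α secreted during pre-incubation remains in the medium. No meaningful further fall is expected at 300 μmol/L.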